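In cultured human cells overexpressing tagged NPRL2, a subunit of the mTORC1 inhibitor GATOR1, cycloheximide can clearly lower that protein within about half an hour and eliminate it within a few hours. S6K phosphorylation can rise as NPRL2 falls, though the evidence for this correlation is thin. If you use cycloheximide to make unused amino acids accumulate, you risk crediting them with activation that may come partly from losing an inhibitor.

The tagged protein disappears because it is continually degraded, at least partly by the proteasome. Its loss is one possible contributor to mTORC1 activation. Alternatively, only surplus NPRL2 without GATOR1 partners may be unstable, with mTORC1 responding independently to amino acid buildup or to the loss of another inhibitor, such as REDD1.

The rapid loss is known for a strongly overexpressed GFP fusion in HEK293 cells, and shouldn't be assumed for untagged NPRL2 at native levels. The principle, however, is general. Blocking translation stops the replacement of every short-lived protein, so a translation inhibitor alone cannot show that a response is due to amino acids.

By default, study amino acid sensing in any cell line without blocking translation, since this is cheap and avoids the drug's confounding effects. The first thing to try is direct add-back. As a starting point, starve cells of amino acids for 50 minutes, restore them for 10 minutes, and compare phospho-T389 relative to total S6K against starved controls. This measures recovery from starvation rather than a rise above fed levels.

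If you need cycloheximide and your conclusion depends on NPRL2, check first. Compare drug and vehicle under your usual conditions, blotting phospho-T389 S6K, total S6K and endogenous NPRL2, validated by knockdown or knockout. If phosphorylation rises, falling NPRL2 is a possible confound, while steady NPRL2 leaves other unstable inhibitors possible. Commercial antibodies can miss endogenous NPRL2, making the check inconclusive.

Cycloheximide remains appropriate in a short chase to test protein stability, or as a positive control for S6K phosphorylation in responsive cells when no mechanism is claimed. If your claim is about amino acids, add them directly. If you have only a cycloheximide result, report it as a response to translation inhibition.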